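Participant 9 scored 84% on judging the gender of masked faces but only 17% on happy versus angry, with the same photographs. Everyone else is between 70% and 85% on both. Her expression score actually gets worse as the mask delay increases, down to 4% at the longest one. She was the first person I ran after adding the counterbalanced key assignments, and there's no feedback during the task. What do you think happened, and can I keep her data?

Her expression responses were almost certainly reversed, either by the scoring code or by her using the keys the other way round. Guessing would give 50%, so getting 96% wrong at the longest delay means she saw the expressions very well. Flipped, she scores 83% overall and improves with delay, right in line with everyone else.

Given the timing, I'd suspect the counterbalancing first. The instructions may have swapped while the answer key stayed the same, or the reverse. Otherwise, she probably misremembered the keys or carried over a mapping from the gender task, with no feedback to correct her.

To tell which, run the script version she had with her participant number and condition. Follow the on-screen instructions for a few easy happy and angry faces, then look at the saved file. If correct answers are marked wrong, it's a bug. If they are scored properly, check any key labels, spoken instructions and the analysis script before putting it down to her. Test every key assignment for both tasks, and check anyone run since. Normal scores from later people with her exact assignment would point towards her own mix-up.

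You can very likely keep her data. If it's a bug or an instruction mismatch, rescore from the raw keypresses using the mapping she was given, leave the original file untouched, and document the correction. If she reversed the keys herself, check that the reversal holds in every block. Recoding is then defensible, provided you report it and show the results with and without her. If she switched partway through, or a preregistered exclusion rule applies, drop her expression data and replace her in that counterbalancing cell. Her gender data are fine unless you need paired scores.

Before the next person, generate the instructions and scoring from one mapping variable, and add a dozen easy practice trials with feedback before each task, requiring eleven correct to continue.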